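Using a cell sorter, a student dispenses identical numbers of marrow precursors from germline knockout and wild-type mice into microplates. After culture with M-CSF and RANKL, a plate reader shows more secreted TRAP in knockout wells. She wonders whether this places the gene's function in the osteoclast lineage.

Sorting matches surface markers but leaves earlier priming intact. Her signal therefore sums two unknowns, gene loss and life in a mutant host. The second alone could produce everything she sees, so she cannot claim cell autonomy.

Solving for gene loss requires a shared past. She should obtain undosed floxed CreERt2 mice, divide their isolated precursors between vehicle and 4-hydroxytamoxifen, and confirm deletion before differentiation. The resulting TRAP difference, minus its counterpart in Cre-negative cells, estimates the intrinsic term. Its confidence interval shows how much of her original signal that term could explain.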